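A chemist would naturally assume that the fairest way to compare photocatalysts is in the same solvent. But the DMSO-rich mixture that dissolves greasy iridium complexes is bad for deazaflavin, which oxidises DMSO under light and destroys itself faster in consequence. Its real speed shows in watery buffer.

An immunologist might feel equally safe keeping every sample on ice. Yet an antibody that blocks human BAK, a cell-death protein, needs warmth to block the mouse form efficiently, possibly because a loop obstructs its slower binding. In both fields, uniformity quietly takes sides.

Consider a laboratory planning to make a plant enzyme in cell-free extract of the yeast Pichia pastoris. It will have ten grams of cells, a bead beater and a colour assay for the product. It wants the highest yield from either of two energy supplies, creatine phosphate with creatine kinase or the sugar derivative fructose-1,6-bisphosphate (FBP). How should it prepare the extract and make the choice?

Any single preparation would be common ground for two quite different mechanisms, and would flatter the one it disturbs least. The conventional choice, desalting by gel filtration or dialysis, is this field's DMSO or ice. Creatine phosphate, like iridium or human BAK, fares well under the convention. FBP must be processed by the extract's own glycolysis, which probably loses necessary small molecules, so it risks undeserved rejection.

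A solvent or temperature can be changed on the day of the assay, but this decision comes earlier, because adding back NAD and phosphate does not appear to undo desalting. Break the cells cold, spin at 1,500 g for five minutes and 8,000 g for ten, and keep a portion with no desalting at all. Compare both supplies in crude and desalted extract, beginning at 20 mM with 35% extract. Evidence remains modest, but crude Pichia extract can reverse the verdict, with FBP making about twice as much protein. Judge FBP only after that test, and include reactions without added NAD, which can drag the crude yield down.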